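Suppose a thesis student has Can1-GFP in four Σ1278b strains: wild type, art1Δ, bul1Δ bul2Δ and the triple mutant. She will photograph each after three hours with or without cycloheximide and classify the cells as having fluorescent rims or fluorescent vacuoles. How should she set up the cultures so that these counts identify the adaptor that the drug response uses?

A deletion preserves the fluorescent rim only if the missing adaptor is required in that growth medium. On ammonium without Can1 substrates, cycloheximide needs Bul1/2 but not Art1. On proline, sparse evidence suggests it needs neither, so all four strains could look alike. Arginine adds mainly Art1-driven internalization to the counts, and lysine and histidine may also expose Can1 to Art1. It follows that she cannot use just any medium. She should grow all four strains on ammonium without those three amino acids, compare treated with untreated counts, and state the Bul1/2 requirement for that medium.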